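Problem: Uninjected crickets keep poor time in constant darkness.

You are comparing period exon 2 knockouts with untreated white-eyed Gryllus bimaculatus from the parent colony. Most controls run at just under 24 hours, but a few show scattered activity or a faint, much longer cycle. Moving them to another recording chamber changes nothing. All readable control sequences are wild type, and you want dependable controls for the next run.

Possible cause: The parent stock may contain a large period deletion that removes exon 2 and behaves like a knockout when homozygous. Readable sequences cannot exclude it, since homozygotes produce no read and heterozygotes display only their normal copy.

Diagnosis: Check whether the odd animals are those whose PCR failed. Test them for exons 1, 2, and 3 and an unlinked locus. If exons 2 and 3 alone repeatedly fail, map the gap and sequence cDNA from exon 1 to exon 16, looking for loss of exons 2–10. The allele is documented in only one colony, so confirm it in yours.

Remedy: Removing poor timekeepers leaves carriers to produce more. Measure exon 2 dosage in every virgin breeder of both sexes, using locally validated quantitative PCR and a single-copy autosomal reference. Retain ratios near 1 and exclude those near 0.5. Restart from single pairs, verifying offspring dosage and rhythms before pooling. Check the knockouts' copy number and parents too, because one edited chromosome paired with the deletion looks homozygous.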